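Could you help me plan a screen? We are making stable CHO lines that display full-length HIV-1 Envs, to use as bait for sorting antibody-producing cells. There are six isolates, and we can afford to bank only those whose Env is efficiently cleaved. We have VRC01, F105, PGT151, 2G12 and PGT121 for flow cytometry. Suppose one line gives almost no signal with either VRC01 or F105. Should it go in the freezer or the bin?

Most people would divide VRC01 by F105, but two near-background signals make that ratio uninformative. On transfected 293T cells, well-expressed JRCSF Env behaves as efficiently cleaved yet barely stains with VRC01, which neutralizes its pseudovirus. Whether CHO cells behave likewise isn't established, so assess your line directly. Measure expression outside the CD4 binding site with 2G12 or PGT121, whichever epitope the isolate carries. Compare PGT151 and F105 separately with that marker. Strong PGT151 with weak F105 indirectly supports cleavage. Keep the line growing, and bank it if you see that pattern.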